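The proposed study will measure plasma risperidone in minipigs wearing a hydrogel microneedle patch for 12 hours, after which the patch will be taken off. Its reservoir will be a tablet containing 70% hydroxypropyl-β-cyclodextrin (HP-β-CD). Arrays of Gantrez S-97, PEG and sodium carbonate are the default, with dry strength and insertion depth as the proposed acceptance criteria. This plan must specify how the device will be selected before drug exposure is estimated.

**Rationale.** Selection will depend first on whether the needles come out whole after wear beneath the actual tablet. In excised pig skin, the default gel leaves tips behind at 24 hours under olanzapine tablets of roughly 80% or more HP-β-CD. It nevertheless passes dry testing and holds together under glucose. Our drug, lower cyclodextrin content, shorter wear and living skin lie outside those established conditions, and we will treat none of them as protective.

**Candidates.** We will also prepare citric-acid-crosslinked PVA/PVP, which remains intact under those olanzapine tablets. The aqueous casting mixture will contain 15% w/w PVA (85–124 kDa, 87–89% hydrolyzed), 10% w/w PVP (58 kDa) and 1.5% w/w citric acid. Dried arrays will receive a three-hour cure at 130 °C. Dry tests will be used to judge penetration alone, and lower swelling will not count against a candidate.

**Qualification.** For each gel, five arrays will carry risperidone tablets and five will carry glucose tablets. All will remain in excised minipig skin over buffer at 37 °C for the complete 12 hours. One operator will remove them with a fixed technique, record whether each tablet has dissolved, and examine both array and skin under magnification. Missing tips and embedded fragments will be reported per array, as evidence of whether detachment occurs and not of why.

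**Decision rules.** A pair will pass only if its drug tablet dissolves and every needle is recovered whole. Any detachment under that tablet will exclude the gel, with PVA/PVP as the first replacement for Gantrez. Breakage among glucose controls will additionally prompt a review of curing, swelling and handling. If neither gel passes, another will undergo the same procedure. Any reformulated tablet will count as a new pairing.

**Progression.** We will optimize delivery with a passing pair, take that pair into the minipigs, and inspect the arrays and application sites at every removal.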